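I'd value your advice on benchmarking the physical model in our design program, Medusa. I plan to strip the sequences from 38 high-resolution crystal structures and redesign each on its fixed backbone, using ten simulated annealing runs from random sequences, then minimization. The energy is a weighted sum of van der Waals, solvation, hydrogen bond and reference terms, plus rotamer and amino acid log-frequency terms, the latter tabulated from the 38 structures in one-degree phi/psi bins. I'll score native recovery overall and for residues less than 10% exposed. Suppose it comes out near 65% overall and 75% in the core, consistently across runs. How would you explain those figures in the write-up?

Native recovery tests an energy function by asking it to choose each residue from the backbone alone, so it only works if no term already knows the sequence. That makes me look at your amino acid log-frequency table. One-degree bins give 360 × 360, or 129,600, cells, and 38 proteins supply perhaps 5,000 to 10,000 residues. Even allowing for crowding in the helical region, many residues will be alone in their bin or share it with very few others.

Now, you redesign those same backbones with their angles unchanged. Each position looks up the very bin its native residue helped fill, and often finds that residue strongly favoured. The table is effectively handing back the sequence. Random starts won't help, and agreement between runs only shows that the search converges.

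The size of the figures fits this. Physically based fixed-backbone design typically recovers roughly 30–40% overall and 50–60% in the core. Your 65% and 75% would imply around 60% at exposed positions if a third are buried, which is hard to credit to packing and solvation.

So I wouldn't present them as evidence for the physical model. Rebuild the table from structures excluding these 38 and their homologues, using smoothed or roughly ten-degree bins, and fit any weights and reference energies on that separate set too. Then rerun, with and without the term. Expect substantially lower recovery, and publish those numbers.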